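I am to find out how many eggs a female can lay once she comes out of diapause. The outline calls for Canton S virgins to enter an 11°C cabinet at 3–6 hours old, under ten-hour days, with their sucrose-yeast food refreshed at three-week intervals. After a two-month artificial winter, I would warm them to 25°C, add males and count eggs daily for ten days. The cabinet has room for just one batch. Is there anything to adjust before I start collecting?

To measure recovery, I need flies that are still arrested when I warm them. After two months, about half would already have yolk, so early eggs could reflect development in the cold. Canton S goes from roughly half yolky at weeks 1–2 to less than a tenth at week 3, then back to half at weeks 6–9 and around 70% by week 12.

A different strain would need dissections across those weeks to choose its date. For this batch, I'll shorten winter to three weeks and stage a random subset's ovaries on warming day.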